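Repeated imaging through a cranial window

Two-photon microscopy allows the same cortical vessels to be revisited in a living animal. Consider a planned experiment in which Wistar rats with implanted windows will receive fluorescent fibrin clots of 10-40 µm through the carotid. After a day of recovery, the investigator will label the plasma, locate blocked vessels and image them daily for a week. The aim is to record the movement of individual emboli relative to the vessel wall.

The first imaging session should take place within about an hour of injection. Clots of this kind can be undetectable in rat brain a day later even when delivery succeeds, so a search that begins after overnight recovery may find nothing to track. Living tissue offers no exemption, since the microscope still depends on labelled material being present.

Mix the clots with a sparse dose of polystyrene beads in another colour. In a few pilot animals, map both particle types at one hour and revisit the same vessels at 24 hours. Because a window covers little of the brain, confirm delivery by counting beads in sections afterwards. If beads arrive but clots are already missing at the first session, check the label and image sooner. If mapped clots disappear overnight, stain for fibrin to look for label loss. Disappearance between sessions does not demonstrate a wall crossing.

Schedule daily fibrin imaging only when the pilot shows persistence. Otherwise, concentrate fibrin recordings in the first hour and use 15-25 µm beads to follow extravasation through the week.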